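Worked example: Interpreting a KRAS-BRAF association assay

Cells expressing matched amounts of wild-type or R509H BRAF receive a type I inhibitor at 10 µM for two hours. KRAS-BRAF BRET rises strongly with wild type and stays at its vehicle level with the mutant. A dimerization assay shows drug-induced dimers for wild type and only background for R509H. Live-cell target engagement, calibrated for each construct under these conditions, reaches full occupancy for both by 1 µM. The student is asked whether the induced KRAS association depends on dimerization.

A hasty answer would discard a sound result on the grounds that R509H binds type I inhibitors less tightly. That objection matters when the dose fills the wild-type pocket but leaves much of the mutant empty. The mutation can cost these compounds severalfold in affinity, so a missing response may then reflect missing drug.

Here, both proteins are fully occupied in cells at one tenth of the working concentration. Any difference in affinity has no bearing on the comparison, and the ordinary analysis applies.

1. Calculate the BRET ratio for each well as acceptor emission divided by donor emission, and subtract the ratio from donor-only cells.

2. For each construct, subtract the mean vehicle value from the mean treated value. This gives the drug-induced change. Keep it in BRET units, because scaling each construct to its own maximum would hide the difference of interest.

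3. Process the dimerization measurements in the same way, and compare the treated mutant with background. In this example, wild type forms dimers and R509H does not, so the mutation has done its intended job.

4. Within each independent experiment, subtract the mutant's induced KRAS association from that of wild type. Report the mean difference with its confidence interval, treating experiments as the replicates. Expression is already matched and needs no adjustment.

5. State the conclusion. The mutant carries the drug, fails to dimerize and fails to increase its association with KRAS. These data support a requirement for dimerization in the response to this inhibitor.

There is no need to purify the proteins, raise the dose or adjust the signal for affinity. Include the occupancy data alongside the figure, and confine the statement to the compound and conditions tested. A different inhibitor, or a dose below saturation, would need its own evidence of binding.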